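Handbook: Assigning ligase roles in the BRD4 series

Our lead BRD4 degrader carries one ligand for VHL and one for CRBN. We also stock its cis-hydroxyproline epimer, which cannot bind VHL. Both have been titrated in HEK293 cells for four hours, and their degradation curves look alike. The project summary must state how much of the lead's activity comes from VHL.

1. Record the contribution as unresolved for now. The epimer may reach higher intracellular levels, letting its CRBN arm conceal a substantial loss of VHL activity.
2. Titrate the unchanged lead in matched wild-type and VHL-knockout cells. Because the molecule stays constant, lost potency and degradation speed measure what VHL adds. Use several clones, since clonal differences can exaggerate shifts.
3. Check exposure by CRBN tracer displacement, calculating R = IC50(live)/IC50(lysed) for both compounds. Equal lysed values with a lower epimer R suggest greater availability. Evidence for this effect is limited, so test each pair.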